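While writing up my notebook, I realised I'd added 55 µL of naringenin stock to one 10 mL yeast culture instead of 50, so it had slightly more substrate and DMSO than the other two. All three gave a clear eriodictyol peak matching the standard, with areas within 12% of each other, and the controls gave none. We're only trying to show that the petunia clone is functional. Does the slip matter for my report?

No, it doesn't affect your conclusion. All three cultures made a product matching the eriodictyol standard and the controls made none, which shows that the petunia clone is functional. The extra 5 µL gave that culture 10% more naringenin and raised its DMSO from about 0.50% to 0.55%, which yeast tolerates comfortably.

Keep all three replicates, record the actual volume in your notebook, and add a line to the methods such as, "One of the three cultures received 55 µL of naringenin stock instead of 50 µL." There's no need to repeat the experiment.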